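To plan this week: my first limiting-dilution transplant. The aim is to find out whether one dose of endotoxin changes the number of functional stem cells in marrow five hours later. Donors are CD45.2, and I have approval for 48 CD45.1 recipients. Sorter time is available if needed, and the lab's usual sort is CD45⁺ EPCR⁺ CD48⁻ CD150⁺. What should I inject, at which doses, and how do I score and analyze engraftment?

Inject unsorted whole marrow. HSCs markedly downregulate EPCR within hours of endotoxin, so your usual sort would discard responding cells and could suggest a loss with none missing. If you later need sorted cells, use lineage-negative c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ in both arms and record EPCR separately. That gate appears stable this early, but check at your dose, since endotoxin can induce Sca-1.

Harvest three or four donors per arm five hours after endotoxin or saline, record nucleated cells per femur, then pool and wash. Give 5,000, 15,000, 45,000 or 135,000 cells to six recipients per dose per arm, which uses all 48. Mix each dose with 200,000 untreated competitor cells, ideally CD45.1/CD45.2 to distinguish them from residual host, though CD45.1 works. Inject intravenously after your validated lethal irradiation, typically two cesium doses of 5.5 Gy three hours apart, and mix groups across cages.

Bleed at 4, 8, 12 and 16 weeks, staining for CD45.1, CD45.2, CD11b, Gr-1, B220 and CD3. Define a positive beforehand as at least 1% donor cells in each of the myeloid, B and T lineages at 16 weeks. Report early deaths, but exclude them from scoring.

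Enter dose, number tested and number positive into ELDA for frequencies, confidence intervals and the comparison between arms, and check the single-hit fit. Also report stem cells per femur, because endotoxin drives neutrophils out of marrow and can raise frequency without changing number. This design reliably detects only about threefold differences, so interpret a null result cautiously.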